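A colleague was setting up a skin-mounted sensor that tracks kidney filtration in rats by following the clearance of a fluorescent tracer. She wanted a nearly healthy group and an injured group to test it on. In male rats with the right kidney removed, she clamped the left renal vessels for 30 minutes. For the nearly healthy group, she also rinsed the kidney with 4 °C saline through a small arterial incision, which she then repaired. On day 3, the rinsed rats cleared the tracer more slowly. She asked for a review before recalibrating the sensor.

Most people would first check the sensor and then chill the saline more carefully, assuming that a cold, bloodless kidney must be the healthier one. But the readings may be right. Thirty minutes of warm clamping is mild, with recovery under way by day 3. A cold saline flush can cause deeper injury that lasts through day 5, possibly because unbuffered salt solution replaces blood just as sodium pumps fail.

Above all, she should change the fluid. Saline is similarly harmful at 4 and 15 °C, whereas histidine-tryptophan-ketoglutarate (HTK) preservation solution causes less injury and works best at 4 °C. I would repeat the work as follows.

1. Use shams as the healthy reference and 4 °C HTK wherever a flush is needed. HTK is not known to beat no flush.
2. Include clamp-only rats, rats with incision and repair but no flush, and each fluid at both temperatures. Match ischemia time across ischemic groups.
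3. Estimate the day 1 creatinine difference between saline and clamping alone, d, and its standard deviation, s, in a pilot. Use about 16(s/d)² + 1 rats per group, plus losses, for 80% power at a two-sided α of 0.05.
4. Alongside the sensor readings, measure creatinine and urea at baseline and on days 1, 3 and 5. Score tubular necrosis in separate animals on those postoperative days, expecting the clearest separation on days 3–5.
5. If measuring ezrin, a membrane-cytoskeleton linker that falls after flushing, use the removed kidney as the reference. Normalize to protein disulfide isomerase, since cold may disturb actin and tubulin.
6. Confirm that shams stay normal and clamp-only rats are recovering by day 3.

The evidence is limited to male rats, and results differ between laboratories. She should compare saline with HTK under identical surgery before blaming the sensor or her suturing.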